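Anyone growing phages would suppose that one density band and one shape under the microscope mean one phage. From my reading, two different genomes can lie behind that uniformity, even staying together through plaque picking for reasons unknown. It takes sequencing to count them properly.

What I take from this is that outward likeness hides variety, and only a test of internal arrangement may expose it.

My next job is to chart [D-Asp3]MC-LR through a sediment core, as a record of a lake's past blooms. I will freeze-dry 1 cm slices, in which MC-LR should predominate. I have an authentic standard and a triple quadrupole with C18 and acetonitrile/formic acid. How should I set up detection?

Retention and precursor mass would be my density and shape. If other molecules match them, I could chart a historical rise in a variant that never increased.

MC-LR can be accompanied by isomers missing an Adda backbone methyl, which coelute with my target and share its strong fragments, 135.1 and 213.1. An acceptable ion ratio would not exclude them. I don't know whether they survive burial, so I must look.

My substitute for sequencing is fragments that place the missing methyl. I will quantify on 981.5 → 539.3 and qualify on 375.2, after confirming separation from [Dha7]MC-LR, which shares the former. In every slice I will also record 553.3, 361.2 and 585.3, which should peak together if the Adda isomers are there.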